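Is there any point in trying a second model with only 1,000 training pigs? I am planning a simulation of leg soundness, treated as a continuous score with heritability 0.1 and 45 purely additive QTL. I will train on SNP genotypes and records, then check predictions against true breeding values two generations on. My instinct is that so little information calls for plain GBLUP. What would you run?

I would run a tuned random forest next to GBLUP. Your instinct points the wrong way for this trait. In simulated pig populations with roughly 50 additive QTL, the forest is the more accurate of the two, and its advantage grows when the training set is only a thousand or two and heritability is near 0.1. What matters most is your low QTL count. At 100 QTL the advantage would be gone, and with thousands I would tell you to keep GBLUP.

Generate an extra replicate and use it solely to choose the forest's settings, such as leaf size and the number of SNPs offered at each split. On all other replicates, give both models identical training pigs. Correlate each model's predictions with the true values in your test generation, and record the regression slope of true on predicted. The forest's slope will exceed one, so rescale its output if you need more than ranks.

Finally, subtract GBLUP's accuracy from the forest's in each replicate, and go with the forest if the mean difference is clearly larger than its standard error.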